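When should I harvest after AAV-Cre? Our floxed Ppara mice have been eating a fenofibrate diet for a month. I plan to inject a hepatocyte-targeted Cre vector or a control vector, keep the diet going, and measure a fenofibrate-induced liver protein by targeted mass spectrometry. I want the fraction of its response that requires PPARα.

Change the order before choosing a date. Your protein is already induced, and whatever outlasts deletion will look PPARα-independent, possibly for weeks. Start with mice on fenofibrate-free food, give the vectors, confirm receptor loss, and then introduce fenofibrate. Controls now supply a strong signal, while knockouts must respond without the receptor. Leave some mice from each vector group on plain food and subtract their baselines. Your fraction is 1 − (Cre increase / control increase). I can't say how long your particular protein persists, so pilot whether it falls on withdrawal and returns on refeeding.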